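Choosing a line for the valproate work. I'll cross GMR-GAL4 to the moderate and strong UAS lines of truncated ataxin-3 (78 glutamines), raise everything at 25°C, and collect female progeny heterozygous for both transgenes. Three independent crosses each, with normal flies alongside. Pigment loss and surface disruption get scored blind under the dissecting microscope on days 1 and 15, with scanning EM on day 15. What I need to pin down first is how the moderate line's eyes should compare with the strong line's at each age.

Let's start with what the cross gives us. GMR-GAL4 drives expression in the developing eye from the larval stage onward and continues in the adult. Both lines make the same 78-glutamine fragment, so we are essentially comparing doses. More protein should mean earlier aggregation and more cell loss, and because expression starts well before eclosion, we can already see damage on day 1.

We should ask whether the expression system could produce that damage itself. GMR-GAL4 can roughen eyes, particularly with two copies or at around 29°C. Here we have one copy at 25°C, where its effect is usually slight, and both lines share it. To mislead us, it would have to cause marked depigmentation and collapse, which is well beyond what we expect. Likewise, the truncated protein with a normal-length repeat is essentially benign in the eye, so simple overproduction is an unlikely explanation. Driver-only flies would give us a useful scoring baseline, but neither concern changes the ranking.

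We might also run out of scale. If the strong line is already badly damaged at eclosion, its score may barely rise while the moderate line deteriorates. That could narrow the gap by day 15, but should not reverse it.

So we expect the moderate line to be less affected at both ages. On day 1 it should show milder pigment loss and a relatively preserved surface, while the strong line shows pronounced depigmentation and rough, fragile or collapsed eyes. By day 15 the moderate line should have lost more pigment, with the strong line still worse and showing greater disruption of the ommatidial array by scanning EM. For valproate, the moderate line is the sensible starting choice, because it leaves us room to see either rescue or worsening.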